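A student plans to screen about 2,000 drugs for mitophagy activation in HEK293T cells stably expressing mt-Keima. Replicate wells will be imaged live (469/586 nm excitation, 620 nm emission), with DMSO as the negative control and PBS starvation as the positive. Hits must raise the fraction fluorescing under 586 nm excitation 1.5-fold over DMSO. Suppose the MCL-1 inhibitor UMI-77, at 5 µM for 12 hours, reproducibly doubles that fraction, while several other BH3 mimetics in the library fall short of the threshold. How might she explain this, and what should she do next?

Keima becomes more excitable at 586 nm in acid, so a doubling normally means that more mitochondrial material has reached lysosomes. Because UMI-77 targets a survival protein, apoptosis deserves consideration. However, the cytosolic acidification of dying cells is mild compared with lysosomal pH of about 4.5 to 5, and rounding or debris would probably need to be conspicuous to double the score. HEK293T cells are fairly resistant to apoptosis, and the negative BH3 mimetics argue against a general class artefact, although they may not impose equal stress. Cell death is an unlikely explanation.

UMI-77 could instead damage mitochondria off target and provoke real mitophagy. That would preserve the hit but change its mechanism, and it becomes more plausible if the negative compounds include potent MCL-1 inhibitors. Those aimed at BCL-2 or BCL-xL would not be expected to share an MCL-1 effect.

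The best working explanation is that UMI-77 induces genuine mitophagy at a sublethal dose, plausibly through MCL-1, for example by freeing it from binding partners to engage the autophagy machinery. She should run a dose and time series alongside caspase activity and membrane potential, checking that the signal survives caspase inhibition. She should then confirm that bafilomycin or ATG5 loss suppresses it and that mitochondrial proteins such as TIM23 undergo lysosome-dependent turnover. Finally, MCL-1 knockdown and rescue, followed by tests of MCL-1 association with LC3, would address the target and mechanism.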